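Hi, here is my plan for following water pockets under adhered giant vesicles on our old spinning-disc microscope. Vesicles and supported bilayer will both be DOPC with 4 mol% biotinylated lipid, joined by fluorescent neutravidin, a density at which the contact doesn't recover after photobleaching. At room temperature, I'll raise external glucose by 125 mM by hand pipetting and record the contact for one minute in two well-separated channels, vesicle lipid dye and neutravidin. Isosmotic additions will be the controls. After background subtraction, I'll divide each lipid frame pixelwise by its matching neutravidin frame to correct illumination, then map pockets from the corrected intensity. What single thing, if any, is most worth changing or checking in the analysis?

Your corrected image will register a change whenever either the lipid signal or the neutravidin signal changes. Dividing one by the other removes illumination cleanly only if neutravidin is otherwise uniform across the contact and steady through the minute.

Some possible disturbances are already covered. Well-separated channels make bleed-through minor, and your isosmotic additions should reveal movement or focus shifts from pipetting. Unequal bleaching would mostly give a smooth drift in the ratio, which those controls would also show.

The harder problem is that neutravidin is part of the structure being deformed. The lack of recovery after photobleaching tells you that the bonds do not exchange by diffusion, but it does not mean they are evenly distributed or stay in place under force. A water pocket separates the membranes far beyond the reach of a biotin-neutravidin bridge, so bonds there must break, be pushed aside or have been absent already. Neutravidin may therefore be depleted under a pocket, concentrated at its rim or lifted out of focus with the vesicle membrane.

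If neutravidin falls by half at some pixel, your ratio doubles even when the lipid intensity has not changed. A gap in the bonds could then look like a pocket. Conversely, where a real pocket dims both channels, division could erase it, and dim denominator pixels will amplify noise. Your isosmotic controls cannot expose the distortions caused by pockets, because they should not form any. Using a neutravidin frame from before the shock would still imprint any existing patchiness on every image.

The division therefore carries a serious risk of distorting the pockets you want to map, and it is the step I would change. Divide the background-subtracted lipid frames by a fixed, normalized flat-field image instead, made by averaging several fields of a uniform bilayer carrying the same lipid dye under the same optical settings. Keep neutravidin as a separate readout of what happens to the bonds.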